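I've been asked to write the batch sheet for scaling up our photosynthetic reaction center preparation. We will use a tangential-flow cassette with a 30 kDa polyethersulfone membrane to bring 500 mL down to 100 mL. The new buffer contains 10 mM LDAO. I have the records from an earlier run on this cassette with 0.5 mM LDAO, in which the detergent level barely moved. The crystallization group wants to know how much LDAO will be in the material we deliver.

I can't carry the old result over. Retention depends on the starting concentration as well as the device. In 30 kDa polyethersulfone spin units, dilute LDAO passes freely, yet at 10 mM most of it stays. Looking up the micelle mass won't settle this either, since comparing it with the cutoff doesn't predict what crosses.

My working equation is final = initial × [1 + cf × (n − 1)], with n = 5 and cf between zero for free passage and one for complete retention. If cf were around three quarters, we'd deliver 40 mM free LDAO instead of 10 mM. That value is borrowed from sparse spin-device evidence, so the cassette needs its own.

I'll run the 10 mM buffer alone at production flow and pressure, assay feed, retentate and permeate, and check that the amounts balance. Then cf = (final − initial) / [(n − 1) × initial].

For the sheet, I'll multiply the free concentration by 100 mL and add bound detergent, usually less than twice the protein's mass. Protein and fouling could increase retention, so I'll have the finished batch assayed too.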